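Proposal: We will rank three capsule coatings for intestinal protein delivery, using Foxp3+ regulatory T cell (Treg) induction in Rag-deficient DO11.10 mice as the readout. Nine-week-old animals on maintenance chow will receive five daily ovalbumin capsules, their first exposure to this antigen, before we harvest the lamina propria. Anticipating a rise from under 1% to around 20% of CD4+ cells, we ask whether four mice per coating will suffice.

Review: The sample size rests on the response beginning with your first dose. A system that has already received an equivalent signal starts high, and may have little left to give. In some rhinoceros stem cells, germ-cell precursors form best when a second round of the growth factor BMP4 is omitted, possibly because the earlier round suffices.

Your mice will have had weeks of exposure to food and microbes, which probably include antigens that cross-react with this receptor. A coating that delivers nothing might thus reach your 20%, while real differences between coatings could be too compressed for four mice to resolve.

Specifically, this strain can carry a greater intestinal Treg percentage than wild type without any ovalbumin, even though thymic Tregs are absent and splenic ones rare. Your assumed baseline could be over tenfold too low. Nor will Helios, Neuropilin-1 or demethylation reveal these cells' origin, as all three can look thymic.

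Because not all facilities find this, run a pilot on untreated lamina propria, spleen and thymus, comparing chow with purified casein diet from before weaning. Expect the latter to reduce any background only partly. Calculate group size from the intestinal mean and variance on your chosen diet, include empty capsules on that diet, and report cell numbers with percentages.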